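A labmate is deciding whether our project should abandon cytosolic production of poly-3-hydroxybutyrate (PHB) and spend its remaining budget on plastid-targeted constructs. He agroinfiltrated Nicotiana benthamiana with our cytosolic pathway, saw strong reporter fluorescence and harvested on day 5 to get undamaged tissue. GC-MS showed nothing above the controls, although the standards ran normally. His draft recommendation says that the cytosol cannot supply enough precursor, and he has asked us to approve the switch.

These data cannot justify the switch. A functioning cytosolic pathway can leave no detectable PHB on day 5, however bright the reporter, because the polymer forms slowly. He should repeat the experiment, infiltrate the same areas again on day 5 with matching fresh cultures, and collect on day 13, noting any damage. Pathway-free controls and a known working construct should receive the same treatment. Shorter schedules remain unproven without a pilot. A negative result should influence the budget only if that working construct rises above both the controls and the quantification limit.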